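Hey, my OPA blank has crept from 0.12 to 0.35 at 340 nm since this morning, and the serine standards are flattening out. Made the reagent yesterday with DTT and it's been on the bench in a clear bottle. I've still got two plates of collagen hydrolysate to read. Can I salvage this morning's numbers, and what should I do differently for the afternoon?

You can probably keep any morning plates that had their own blanks and standards. The likeliest cause is ageing reagent, since OPA deteriorates in light and DTT oxidises in air, which fits both the rising blank and the weaker response.

Check each plate against its own curve. Keep results where the standards were linear, replicates agreed within about 5 to 10%, and samples fell within the linear range. Rerun anything read against a flattened curve or standards from a different time, because blank subtraction won't correct lost sensitivity.

For this afternoon, make fresh reagent. The usual 100 mL recipe is 3.81 g borax decahydrate and 100 mg SDS dissolved in about 75 mL water, then 80 mg OPA dissolved in 2 mL ethanol and 88 mg DTT, made up to volume. Wrap it in foil and make it daily.

Test a blank and standards before committing samples. If the blank is back near 0.12 and the curve is straight, carry on. Otherwise, try fresh water and clean containers to exclude amine contamination, then new DTT and OPA stocks. Put standards on both plates and read at a consistent time after mixing, usually two minutes.

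Include three or four morning samples, too. If they agree within about 10%, that supports keeping the earlier numbers. Keep the hydrolysates cold meanwhile, and freeze aliquots for any reruns.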